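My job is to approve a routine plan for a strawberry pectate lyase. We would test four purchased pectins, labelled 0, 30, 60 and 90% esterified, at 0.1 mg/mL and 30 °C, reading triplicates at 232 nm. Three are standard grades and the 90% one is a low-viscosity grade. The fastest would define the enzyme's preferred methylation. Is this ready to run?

I notice that one end of my series differs in a way I don't intend to study. Whenever a readout has two contributors, the sample with more of one can look as though it has more of the other. It reminds me of visual search, where distractible people score well at learning to ignore a distraction partly because they have more distraction to remove.

My version of distractibility would be short chains, which low viscosity suggests. Several bacterial lyases tend to work faster on them. I don't know that a fruit enzyme does, but if so, I'd overrate the 90% product and might conclude that the enzyme attacks pectin before its esters are removed.

So it isn't ready. Chain length can be a stronger predictor than methylation, and I need both measured. I'll run size exclusion against pullulan standards and determine methanol released per galacturonic acid. Four products won't support a regression, so I'll compare only those of similar size, buying replacements as needed.

I also won't rely on 0.1 mg/mL alone. Methylation often affects Km much more than Vmax, so the winner could lose its lead near saturation. I'll cover 0.01–2 mg/mL on the matched pectins and compare Km and Vmax/Km.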